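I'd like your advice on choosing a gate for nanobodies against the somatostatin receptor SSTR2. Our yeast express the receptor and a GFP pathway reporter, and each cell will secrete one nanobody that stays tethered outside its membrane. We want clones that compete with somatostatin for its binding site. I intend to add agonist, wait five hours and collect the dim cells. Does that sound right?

Yes, collect the dim cells. The direction is in doubt for cytosolic active-state nanobodies, some of which strengthen a mutant angiotensin receptor's signal in yeast despite binding its G protein pocket. Yours sit outside the cell, and the ones you want keep agonist off the receptor, preventing activation.

Use a somatostatin concentration that gives a clear but submaximal response, and set the gate below stimulated cells carrying an irrelevant nanobody. Regrow the collected cells, exclude any that lost receptor or reporter, and advance clones that reproducibly suppress the response while sparing an unrelated receptor.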